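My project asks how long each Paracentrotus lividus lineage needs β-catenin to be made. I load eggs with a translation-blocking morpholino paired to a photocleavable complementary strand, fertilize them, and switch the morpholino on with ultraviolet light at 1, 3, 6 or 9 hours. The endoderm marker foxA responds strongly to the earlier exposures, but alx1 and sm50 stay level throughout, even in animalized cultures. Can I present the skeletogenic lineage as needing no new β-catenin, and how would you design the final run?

Your first exposure comes at one hour, by which time the skeletogenic requirement has already been met. Translation of β-catenin surges at fertilization, and some 20 minutes of it supports approximately normal qPCR values for these genes. Releasing the morpholino afterward leaves that protein in place. Your series is flat because every point lies beyond the interval that matters.

1. Add a group irradiated before fertilization. This is the essential change, and it should abolish skeletogenic expression.
2. From the same batch, release with 365 nm light a few minutes after fertilization, at 20 minutes, and at 4, 6, 8 and 10 hours.
3. Verify that release before fertilization matches plain morpholino injected into eggs and shuts off a reporter containing the target site. Animalization alone is too weak a check, as your cultures illustrate.
4. Raise irradiated uninjected embryos to detect light damage, and unirradiated injected embryos to detect effects of the duplex. A sizable minority of the latter may gastrulate late.
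5. Take RNA at roughly 10 and 15 hours, assessing the last release in the later sample. Assay alx1, sm50, gcm and foxA. Following release at 20 minutes, expect the first two within twofold of controls and the others below half.
6. Follow tbr by in situ hybridization. Normal arrangement and ingression take longer than gene activation, with about four hours of production sufficing.
7. For each outcome, report the earliest release that gives a normal result as an upper bound on the production time required.

For planning, allow about six hours for non-skeletogenic mesoderm activation, eight for endoderm activation and ten for maintaining both. These estimates have little replication behind them, so let your series calibrate them at your temperature. Describe them as periods of synthesis, because the protein may remain active in nuclei after synthesis stops.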